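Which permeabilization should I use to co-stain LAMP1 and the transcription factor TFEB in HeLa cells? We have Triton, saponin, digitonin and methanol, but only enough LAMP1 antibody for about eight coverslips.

I'd fix in 4% formaldehyde for 15 minutes at room temperature and use 0.1% Triton X-100 for just five minutes. TFEB moves between the cytoplasm and nucleus, so you need dependable nuclear access, and the common LAMP1 antibodies usually tolerate brief Triton. Saponin often gives prettier lysosomes, but it can leave nuclear TFEB under-stained, making activated cells look inactive. Digitonin at low concentrations leaves the nuclear envelope intact, so I'd skip it here.

Block in 3% BSA for 30 to 60 minutes, incubate with both primaries overnight at 4°C at their recommended dilutions, and apply cross-adsorbed secondaries at 1:500 for an hour with DAPI. Check that the primaries come from different species.

Work out the TFEB staining first, without spending any LAMP1 antibody. Compare fed cells with cells given 250 nM Torin 1 for one to two hours, or starved in EBSS for two hours. You should see a clear shift from mostly cytoplasmic to nuclear. Then use two LAMP1 coverslips to compare the brief Triton treatment with 0.1% saponin, both on stimulated cells and co-stained for TFEB. Keep saponin in the block, antibody solutions and washes, because its effect is reversible. That leaves six for the experiment.

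If Triton gives crisp LAMP1 puncta, stay with it. If LAMP1 is weak and saponin shows nuclear TFEB just as well, use saponin, which is also the better choice if your main interest is TFEB on lysosomes. If each works for only one target, stain LAMP1 in saponin, fix again for ten minutes, then apply Triton and stain TFEB. Methanol at minus 20°C for five to ten minutes after formaldehyde is another fallback, provided both antibodies tolerate it.

To stretch the antibody, invert each 12 mm coverslip onto a 25 µl drop on Parafilm in a humid box. If your estimate of eight assumed staining in wells, this could give you several times as many.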